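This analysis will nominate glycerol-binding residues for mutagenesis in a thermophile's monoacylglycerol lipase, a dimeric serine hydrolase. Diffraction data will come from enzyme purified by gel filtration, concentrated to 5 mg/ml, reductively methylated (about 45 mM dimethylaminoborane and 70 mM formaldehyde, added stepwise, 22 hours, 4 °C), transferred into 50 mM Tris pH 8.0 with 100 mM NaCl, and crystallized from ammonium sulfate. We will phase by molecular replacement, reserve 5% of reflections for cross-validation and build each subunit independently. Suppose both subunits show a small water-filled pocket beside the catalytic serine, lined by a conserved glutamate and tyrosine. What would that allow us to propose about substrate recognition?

The step I would examine is the methylation, since it could leave you with the structure of an impaired enzyme. The method works on stable, soluble proteins whose amino groups are mostly on the surface and play no part in catalysis. Your lipase should fit that description. It uses a serine and histidine for its chemistry, and a thermophile's fold should tolerate 22 hours at 4 °C. Dimethylation preserves lysine's positive charge and does not normally leave glutamate or tyrosine modified. To mislead you, a modified lysine or N-terminus would have to contact the pocket or reposition the lid, and nothing you describe suggests either.

Crystal packing could also shape a cavity, but finding the same one in both subunits, beside the nucleophile and lined by conserved residues, makes that unlikely.

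You can reasonably propose that the pocket holds the glycerol headgroup, with the glutamate and tyrosine hydrogen-bonding to its free hydroxyls and the waters marking approximate hydroxyl positions. Its small size could also explain a preference for monoacylglycerols over bulkier glycerides. These contacts remain inferred without a bound ligand, but they justify your mutagenesis. I would make Glu-to-Gln, Glu-to-Ala, Tyr-to-Phe and Tyr-to-Ala variants, and compare their unmethylated forms on a monoacylglycerol and an ester lacking glycerol.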